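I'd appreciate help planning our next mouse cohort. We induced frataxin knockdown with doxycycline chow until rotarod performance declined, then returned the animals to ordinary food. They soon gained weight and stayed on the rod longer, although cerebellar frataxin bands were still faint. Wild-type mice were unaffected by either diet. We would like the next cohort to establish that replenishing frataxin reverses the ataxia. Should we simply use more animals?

Your mice improved while cerebellar frataxin was still low. A little protein might suffice, but you also removed a mitochondrial translation inhibitor that deficient animals may tolerate badly. Neither wild-type controls nor a better-powered genotype × withdrawal test can distinguish those possibilities.

Make your main comparison between symptomatic mice that all remain on doxycycline. Match them for rotarod performance and randomly assign empty AAV or AAV carrying frataxin recoded to evade the shRNA. Beforehand, confirm delivery to affected neurons and find a dose giving near-normal expression, watching the heart because overload can kill.

Run withdrawal alongside, plus medicated wild types, uninduced transgenics and vector-injected healthy mice. Record weight and rotarod for roughly twelve weeks. Assay neural, cardiac and muscle frataxin before treatment, early and finally, with a synaptic marker and neuron counts.

A vector benefit supports your claim. Benefit from withdrawal alone points toward drug relief, provided delivery, toxicity and neuron loss don't explain the vector's failure. Reports from other groups conflict, so test your chow in an independent frataxin-deficient model.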